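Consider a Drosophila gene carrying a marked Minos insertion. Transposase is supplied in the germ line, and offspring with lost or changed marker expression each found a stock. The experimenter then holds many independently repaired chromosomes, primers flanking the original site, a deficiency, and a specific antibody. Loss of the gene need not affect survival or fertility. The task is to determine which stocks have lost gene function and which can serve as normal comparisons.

Protein production depends on exons and regulatory DNA, some of it intronic. PCR sizing reports only appreciable length changes between the primers. A chromosome can therefore show complete excision, intact exons and a normal band while yielding no detectable protein. Band size cannot justify discarding a stock or making it a control. This outcome is documented for one allele, and its frequency is unknown.

It follows that every stock should first be stained, homozygous or over the deficiency. Unsaturated intensity combines background, nonspecific binding and specific signal. Subtracting same-image background gives S. Subtracting a null processed in parallel removes nonspecific binding. Scaling to the positive control gives (S_line − S_null)/(S_control − S_null), with control variation setting the cutoff.

Reproducibly low signal might arise from another gene, so next require failure to complement the deficiency, relative to heterozygous controls, and check cDNA rescue.

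Because the lesion's position remains unknown, sequence the entire locus, including introns. Comparison with the parent and a precise excision having normal protein and phenotype separates new changes from polymorphisms, although it cannot prove causation.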